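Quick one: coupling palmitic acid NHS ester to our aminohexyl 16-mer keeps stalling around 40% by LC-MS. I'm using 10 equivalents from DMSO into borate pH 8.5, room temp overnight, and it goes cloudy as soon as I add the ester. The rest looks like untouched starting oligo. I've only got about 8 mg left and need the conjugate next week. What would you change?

The cloudiness is almost certainly palmitoyl NHS ester precipitating, so I'd use much more organic solvent before adding more equivalents.

Desalt first, since residual ammonium or triethylamine contaminants can consume ester. Dissolve the oligo in a little water, ideally as its triethylammonium salt because the sodium salt may precipitate, and dilute to 1 to 2 mM in 80 to 90% DMSO or DMF. Replace borate with about 20 equivalents of DIPEA. Add 5 equivalents of fresh ester in warm DMF or THF, hold at 35 to 40 °C, and add another 5 after an hour.

Try 0.25 mg first, checking LC-MS at one and three hours. Compare UV areas and run to high organic, as the conjugate elutes late and may be undercounted. If a clear reaction still stalls and fresh ester doesn't move it, check the leftover oligo's mass for a blocked amine, such as +42 for acetyl or +96 for trifluoroacetyl.

If solubility remains the obstacle, precipitate the oligo as its CTAB salt, dry it thoroughly and couple in anhydrous DMSO with DIPEA. Precipitate afterwards with sodium perchlorate in acetone to remove the detergent.

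Keep your stalled reactions, too. Conjugate and starting oligo separate easily on C8 or C4, so you can bank the 40% and recouple the rest.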